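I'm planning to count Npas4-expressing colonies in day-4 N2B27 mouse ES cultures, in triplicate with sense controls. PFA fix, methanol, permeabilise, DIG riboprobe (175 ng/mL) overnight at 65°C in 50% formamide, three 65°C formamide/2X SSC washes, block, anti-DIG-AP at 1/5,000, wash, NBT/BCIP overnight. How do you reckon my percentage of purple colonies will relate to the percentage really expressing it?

Let's draw an antisense well beside a sense well and ask what could turn a colony purple besides Npas4 RNA. The obvious candidate is the cells' own alkaline phosphatase. ES cells have plenty, day-four cultures can retain undifferentiated patches, and we haven't listed levamisole. But we first hold the fixed cells overnight at 65°C in 50% formamide, then wash them hot three times. Their phosphatase is mainly the heat-labile, tissue-nonspecific form, so very little should survive. The antibody's enzyme arrives afterwards. Any surviving activity would also appear equally in the sense wells, where we would see it.

Next we consider sticking. Dense colonies can trap probe or antibody, and overnight development gives background time to build. Antibody sticking should match between wells, while probe sticking may not cancel exactly because the sequences differ. To inflate our count, though, the antisense probe would need to produce visible colour in negative colonies while sense stayed clear. With a modest probe concentration, stringent washes, blocking and antibody at 1/5,000, that is unlikely. We should simply match probe amounts and development times.

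The sense control cannot tell us what we miss. A colony with very little transcript, or a few positive cells buried inside, could stay pale. Methanol, permeabilisation and long development all work in our favour, so we would expect losses mainly among borderline colonies. They would change the percentage substantially only if many colonies expressed near the detection limit, and nothing here points to that.

With essentially blank sense wells, we should therefore expect the purple percentage to be a fair estimate of the percentage of colonies expressing Npas4, perhaps slightly low because of weak expressers. We can run it as planned, with levamisole optional. We should report it as colonies containing detectable Npas4 mRNA, since a purple colony need not express it in every cell.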